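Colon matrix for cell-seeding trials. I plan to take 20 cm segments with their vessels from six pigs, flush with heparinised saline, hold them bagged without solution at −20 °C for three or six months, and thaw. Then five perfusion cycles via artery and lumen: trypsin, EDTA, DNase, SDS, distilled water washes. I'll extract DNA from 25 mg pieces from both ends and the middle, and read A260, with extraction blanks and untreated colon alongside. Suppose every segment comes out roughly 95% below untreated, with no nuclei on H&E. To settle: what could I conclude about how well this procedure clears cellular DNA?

The first thing I'd consider is whether 25 mg means the same thing before and after treatment. Processed colon loses cell mass and can hold more water, which changes DNA per wet milligram. But swelling would have to approach twentyfold to explain your result. Even if treated pieces contained only half as much original tissue, clearance would still be about 90%. That affects the exact figure while leaving the conclusion intact.

The assay also has limits. A260 responds to RNA and some reagent carryover, and extraction can miss very short DNase fragments. RNA in the untreated colon could flatter the reduction somewhat, whereas absorbing contaminants in the matrix would understate it, and your blanks cover background from the extraction itself. Fragments short enough to escape recovery are also those most readily washed out over five cycles. H&E alone would miss diffuse DNA, but the loss of nuclei alongside a twentyfold fall makes a largely artefactual result unlikely.

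Finally, a large percentage reduction need not mean a very low residue. Untreated colon contains, as a rough estimate, several micrograms of DNA per dry milligram, so the remaining 5% could exceed the commonly used benchmark of 50 ng per dry milligram. This matters only if you want to claim that benchmark, for which you would need a fluorescent double-stranded DNA assay on dried, weighed pieces and a check of fragment size.

You could conclude that the whole procedure, including freezing and thawing, consistently removes the great majority of cellular DNA, roughly 95% by your assay, and leaves no visible nuclei in the sampled tissue. With both ends and the middle agreeing across six pigs, that holds along the segments and after either storage period. It is a sound basis for moving on to the seeding trials, which will test how well the matrix supports cells.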